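Dear student,

Prototype fitting is meant to locate the parts of an image toward which remembered dots drift. The analyst chooses the number of points beforehand, so when too few are allowed, separate regions get merged and the points land in the wrong places.

Food chemists have similar trouble estimating crystal forms in fat by NMR. Given one decay curve per form, their fit finds a form that isn't there, probably to cover another curve's shortcomings. Both answers bend to suit an imposed structure.

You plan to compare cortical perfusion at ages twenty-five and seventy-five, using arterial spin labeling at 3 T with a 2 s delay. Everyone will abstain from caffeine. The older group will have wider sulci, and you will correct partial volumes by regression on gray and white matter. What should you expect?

Your two tissues are the preset points, and gray matter is the term that collects the leftovers. These come from cerebrospinal fluid (CSF), which holds labeled water. Expect both groups to read high. Wider sulci may add more to the older group, hiding some of any decline.

Please put CSF fractions into the regression. At timings like yours, that removes roughly 10% from cortical estimates and 30% from the choroid plexus. Run it both ways, and look for reductions around sulci and ventricles. Resist comparing the CSF coefficients as a measure of blood–CSF exchange with age, because arteries contribute to them too.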